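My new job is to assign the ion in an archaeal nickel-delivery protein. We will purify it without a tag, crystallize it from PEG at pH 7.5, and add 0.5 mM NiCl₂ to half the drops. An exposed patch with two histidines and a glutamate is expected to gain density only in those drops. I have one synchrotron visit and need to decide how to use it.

Everything nudges me towards one answer before I have measured it. Yet adding something and seeing a site fill shows only that the addition was needed. The occupants could include anything else available, and a test tuned to my favourite would leave them unnamed.

What else is available here? Zinc can travel with proteins and reagents. It can be the larger component at sites that appear with manganese, probably because it is the stronger binder. Nickel competes much better than manganese, so I cannot assume that outcome. Still, nickel and zinc differ by just two electrons, and ordinary refinement would happily let me call a mixture pure nickel.

I must therefore allow that a salt-dependent site contains zinc even if nickel's edge confirms nickel. First I will record emission at about 12 keV from crystals of both kinds, then scan zinc's edge and those of all the other candidates. From one crystal I will take low-dose data near 8.28 and 8.38 keV for nickel, at 9.60 and 9.70 keV for zinc, and around each remaining edge. The maps will share phases and resolution, with peaks normalized to ordered sulfurs. Nickel still scatters at zinc's edge, so I am looking for a step there. I will write "nickel" without qualification only if sound data show its step and no other.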